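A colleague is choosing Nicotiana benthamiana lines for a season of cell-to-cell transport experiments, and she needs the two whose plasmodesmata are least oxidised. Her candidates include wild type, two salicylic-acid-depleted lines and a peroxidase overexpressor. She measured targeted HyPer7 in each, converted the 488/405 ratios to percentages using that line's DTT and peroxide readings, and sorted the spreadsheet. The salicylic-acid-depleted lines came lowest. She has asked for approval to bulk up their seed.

The seed decision should wait until the zero behind each percentage has been checked. DTT can oxidise HyPer7 in salicylic-acid-depleted or peroxidase-overexpressing tissue, probably by triggering peroxide production. A raised minimum lowers the score, so her ranking may be selecting the lines that react most to DTT.

As an arithmetic example, suppose two lines both rest at 1.2 and peak at 3.0. A minimum of 0.6 gives 25%, whereas a minimum of 1.1 gives about 5%, although their resting signals are identical.

She should start by ranking the raw ratios. If her winners stand out only after scaling, the references are suspect. The decisive check is to infiltrate every line with either 10 mM DTT or mock solution and image at three minutes. Any DTT value that is not below mock must be rejected, even if it is steady. The reversal is known only from transient expression at one dose, so she should not assume which lines will show it.

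Next, she should co-express plasmodesmata-targeted ascorbate peroxidase and test it against a control without that enzyme in each line. These leaves must receive no DTT, which can drive their ratio up again. Rmin comes from the single treatment that reproducibly gives the lowest ratio.

For Rmax, she should read leaves without added ascorbate peroxidase about three minutes after 10 mM peroxide, confirming saturation in every line across 0.1–10 mM.

She can then calculate the index 100 × (R − Rmin)/(Rmax − Rmin) and check that resting means fall between the endpoints. If any line lacks a valid floor, all lines should share wild-type endpoints, labelled as such, with matched sensor, leaf stage and imaging settings. If maxima differ, she should rank ratios relative to wild-type mock instead.

She should bulk up two lines only if they remain lowest beyond plant-to-plant variation and the raw ratios agree.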